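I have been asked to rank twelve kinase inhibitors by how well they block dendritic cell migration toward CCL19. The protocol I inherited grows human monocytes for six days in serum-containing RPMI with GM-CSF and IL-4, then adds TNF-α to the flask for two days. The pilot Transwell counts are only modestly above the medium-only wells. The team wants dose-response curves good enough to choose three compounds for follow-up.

Most people would first add replicates or reach for PGE₂. Before doing either, I need to deal with the IL-4 still in that flask. It opposes TNF-α maturation and can cut CCR7, the receptor for CCL19, by half or more. That narrows the range over which I can measure inhibition, making my ranking noisier.

Replacing half the medium is unlikely to help enough, since even 1 ng/mL suppresses CCR7. I will collect the immature cells, floaters included, spin them down and wash them three times in plenty of cytokine-free RPMI. They will then get 48 hours in fresh RPMI with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α, with no IL-4.

The evidence comes from one laboratory and donors differ, so I will first mature each donor's cells with and without IL-4. I will stain CCR7, CD25 and CD83, and calculate migration toward CCL19 minus that condition's own medium-only migration, because IL-4 can also raise background. Once that difference is comfortably larger than my well-to-well scatter, I can start the inhibitor curves.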